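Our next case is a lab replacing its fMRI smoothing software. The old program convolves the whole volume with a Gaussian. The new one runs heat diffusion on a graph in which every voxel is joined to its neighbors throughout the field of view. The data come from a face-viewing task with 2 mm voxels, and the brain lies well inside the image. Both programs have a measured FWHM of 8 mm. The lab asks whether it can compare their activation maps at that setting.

Look first at which voxels each program is allowed to average. When a mask or cortical surface severs connections, a smoother pools fewer voxels at the same FWHM and can score better by doing less. You would then need an unsmoothed baseline and a Gaussian matched on noise reduction before crediting anatomy.

Here, however, every neighbor stays connected. Diffusion on this fine, intact grid closely approximates Gaussian convolution, so equal width gives essentially equal averaging. Go ahead at 8 mm, fit the same model to both outputs, and compare the maps as usual.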